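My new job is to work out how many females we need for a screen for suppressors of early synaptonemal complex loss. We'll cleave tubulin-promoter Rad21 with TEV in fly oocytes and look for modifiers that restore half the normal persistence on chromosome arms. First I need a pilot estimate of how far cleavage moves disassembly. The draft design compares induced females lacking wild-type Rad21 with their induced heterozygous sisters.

Everything in my sample-size calculation depends on where I put normal timing, and those sisters won't give it to me. Null/+ females are normal, but once transgenic Rad21 is being cleaved, a wild-type copy prevents only about half the shift. If the full advance is roughly two to four stages, the draft would show me one to two. Worse, a half-rescue would look complete.

I'll define the effect as mean disassembly stage in uninduced females minus mean stage in induced females of the same Rad21 genotype. The induced sisters become a separate, partial-loss group. Since this result isn't consistent from lab to lab, the pilot should measure their shift, and I won't just double the sibling difference.

I also want null/+ and TEV-only females, stained with the rest and scored blind. If both match the baseline, neither halved dosage nor protease alone explains the phenotype. A TEV-only shift would mean tackling toxicity first. Provided that group is normal, I'll size the screen to detect half the shift measured from uninduced females.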